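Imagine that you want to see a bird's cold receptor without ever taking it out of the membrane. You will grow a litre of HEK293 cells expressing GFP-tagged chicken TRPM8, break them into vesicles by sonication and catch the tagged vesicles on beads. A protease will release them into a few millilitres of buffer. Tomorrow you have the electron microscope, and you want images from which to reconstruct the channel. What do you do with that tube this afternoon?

Most of you would concentrate it and freeze it, since the beads have already selected the right vesicles. But avian TRPM8 vesicles prepared that way give poor signal-to-noise. Put them through size exclusion first, and both contrast and distribution improve greatly.

Here is your afternoon. Bring the eluate down to half a millilitre in a 100 kDa concentrator. Spin for two minutes at 10,000g and four degrees. Load the supernatant on a Superose 6 Increase 10/300 equilibrated in elution buffer. Now, pay attention to the fractions, because your detergent habits will tell you to discard the void. Vesicles are too large for the pores, so the void, at roughly 8.5 to 9 millilitres, is your sample.

Why do the pictures improve? Perhaps stray protein and fragments are removed, or perhaps the handling leads to thinner ice. That remains open, as does the benefit for other proteins. For this channel, pool the void, concentrate it on ice to about thirty microlitres, and freeze straight away.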